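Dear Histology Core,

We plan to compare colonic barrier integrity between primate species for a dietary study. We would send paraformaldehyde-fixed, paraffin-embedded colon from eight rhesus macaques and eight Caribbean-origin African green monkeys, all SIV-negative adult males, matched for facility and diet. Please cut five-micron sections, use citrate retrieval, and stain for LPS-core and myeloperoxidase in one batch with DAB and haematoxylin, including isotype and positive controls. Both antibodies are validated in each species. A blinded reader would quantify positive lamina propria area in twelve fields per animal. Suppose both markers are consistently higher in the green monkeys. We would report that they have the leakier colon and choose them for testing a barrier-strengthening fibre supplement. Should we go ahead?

Several possible sources of a false difference are already covered. Sex, diet, facility and SIV status are matched, both antibodies are validated in each species, and one staining batch limits variation in DAB development. Endogenous peroxidase could mimic either marker, but the isotype controls should expose it.

We then need to consider what sets the amount of LPS in a section. Roughly, it is the luminal concentration of recognisable LPS, multiplied by permeability, multiplied by the time it remains in the tissue. We want the middle term, which might plausibly differ two- or threefold. Yet core antibodies recognise only some bacterial LPS, often mainly enterobacterial forms, and those organisms can differ tenfold or a hundredfold between hosts eating the same food. Clearance matters too: material retained by macrophages for three days instead of one gives about three times the burden with identical leakage. Either difference could equal or exceed the one we are seeking, and antibody validation addresses neither.

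Would myeloperoxidase settle it? It reflects neutrophil recruitment, survival and enzyme content, all of which may differ between species. More luminal endotoxin could also raise both markers across an equally tight epithelium, so their agreement is not independent confirmation. The green monkeys might be leakier, but they might instead have a sound barrier with little room for improvement. Fibre could then lower both stains by changing the flora, and we would mistake that for barrier repair.

I am fairly confident that staining alone risks misranking the species. We should proceed with the histology, reporting it as tissue LPS and myeloperoxidase burden, with one addition before naming the leakier colon or choosing the trial species: measure permeability directly in both, using the flux of a fixed concentration of inert tracer across fresh colonic biopsies in Ussing chambers.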